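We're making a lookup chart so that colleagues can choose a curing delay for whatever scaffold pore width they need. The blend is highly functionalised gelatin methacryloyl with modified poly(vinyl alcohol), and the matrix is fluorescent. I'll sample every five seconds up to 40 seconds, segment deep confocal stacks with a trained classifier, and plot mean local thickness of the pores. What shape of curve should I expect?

Expect a rise, but possibly with a misleading plateau or dip. Your measure trusts every bright outline to be a wall, and outlines can have other origins. In pollen scoring, likewise, stained blobs that are probably leaked cytoplasm pass for viable grains, and distort the results of just those genotypes that have them.

As your blend coarsens, labelled droplets can end up inside pores. The classifier will rightly call them matrix, and local thickness will then fit its spheres into the gaps around them. Late points would read low, and colleagues would get wider pores than the chart promised. Evidence on when trapping begins is thin, so I can't tell you where the curve might bend.

Examine the pores at each delay. Make a second mask in which matrix islands enclosed in 3D count as pore, and plot both curves. A bend caused by droplets should disappear from the corrected one. Check it against hand measurements from wall to wall, including some droplet-free stacks, and build the chart from the validated widths.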